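I would have called the dark cells uninfected, and been wrong. In cultures carrying a fluorescent virus that fuses cells, the furthest-gone cells stop glowing, though some stay attached. Counting by fluorescence misses the worst infection.

My other reading was on tumour T cells after vaccination against a self antigen. Probes for their receptors can find fewer cells than a cytokine assay does, probably because impaired cells bind the probe poorly. Both methods lose sight of cells because of the state they are in.

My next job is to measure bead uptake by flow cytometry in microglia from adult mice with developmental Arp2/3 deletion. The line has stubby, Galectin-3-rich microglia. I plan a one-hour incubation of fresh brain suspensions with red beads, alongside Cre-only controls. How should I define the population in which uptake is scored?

Again I must recognise abnormal cells by a normal trait, which the worst affected may lack. CD11b would be my fluorescence or receptor probe. If the cells it misses eat least, I will understate the defect.

The analogy can't tell me the plot. What is known, from one model and without an explanation, is that these microglia can stay CD45-low and divide into CD11b-high and much dimmer populations. So reactive histology is no reason to move my CD45 gate upward. I'll take live CD45-low singlets lacking CD3, CD19, Ly6C and Ly6G, keep every CD11b intensity, and report uptake separately for each population that appears.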